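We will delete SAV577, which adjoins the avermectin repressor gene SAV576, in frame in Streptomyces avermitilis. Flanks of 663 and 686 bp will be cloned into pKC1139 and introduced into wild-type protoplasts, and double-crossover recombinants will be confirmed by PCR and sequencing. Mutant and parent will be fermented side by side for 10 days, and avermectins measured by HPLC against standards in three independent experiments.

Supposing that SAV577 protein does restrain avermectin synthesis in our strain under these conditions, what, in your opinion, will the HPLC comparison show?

I first wonder whether SAV576 could hide the loss of its neighbour. If both proteins act on the same promoters and SAV576 already occupies them, say, 99% of the time, removing SAV577 would do little. But I am supposing that SAV577 really restrains synthesis in this strain, with SAV576 present. SAV576 may then limit the gain, but erasing it would take almost complete compensation, which nothing here suggests. Precursor supply could likewise cap a large increase, yet wild-type titres are roughly tens to hundreds of milligrams per litre, against tens of grams of carbohydrate in a typical medium, so I see room for a rise.

Next I consider whether construction itself could change the yield. Protoplast regeneration and the temperature shift used to remove pKC1139 can produce poorly producing Streptomyces variants. To conceal, for example, a doubling, an unrelated change would have to halve production. That can happen in an occasional clone, but I would not expect it as the usual outcome, and agreement between independent isolates or complementation would settle it. Flanks of nearly 700 bp are adequate for recombination, and a sequenced, in-frame deletion makes disruption of SAV576 unlikely.

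I therefore expect the HPLC to show more avermectin in the mutant than in the parent, with the same component peaks at larger areas. Ten days allows a sustained difference in synthesis rate to accumulate. The increase will probably be moderate because SAV576 remains active, although its exact size has to be measured.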